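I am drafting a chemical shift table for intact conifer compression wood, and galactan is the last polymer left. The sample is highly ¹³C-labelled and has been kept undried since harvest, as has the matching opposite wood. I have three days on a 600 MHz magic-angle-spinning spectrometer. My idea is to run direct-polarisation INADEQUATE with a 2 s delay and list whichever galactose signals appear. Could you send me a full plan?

A table made quickly from that spectrum would probably omit much of the galactan and could mistake overlapping signals for it. Fast recycling favours mobile chains, but compression-wood galactan is relatively immobile and disordered even when undried. Expect little beyond broad backbone C3 and C4 and partly resolved terminal C4 and C5. Neither added water nor cross-polarisation (CP) INADEQUATE is likely to fill the gaps.

Begin with a short check, since this behaviour is established only for severe compression wood in young plants of one pine species. Compare 1D CP with direct-polarisation spectra at 2 s and 20 s. Keep your plan if sharp galactan lines are favoured at 2 s.

If the carbohydrate lines stay broad, spend your time on identical 2D CP proton-driven spin diffusion spectra of the two woods. The key setting is 30 ms mixing, which largely confines cross peaks to one residue. At 400 ms you would also see adjacent polymers. Spin at 12 kHz at room temperature, with 1 ms ramped contact, 2 s recycling and about 7 ms of indirect acquisition. Give both datasets 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one.

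Next, slice both spectra at galactose C4, using 78.5 ppm for 4-linked residues and 69.5 ppm for terminal residues. For each, compute compression slice − k × opposite slice. Choose k to equalise cellulose C4 at 89 ppm, then move it up and down and discard peaks that wander.

Each difference should show a complete, if broad, galactose pattern. For the backbone, look for C1 around 105 ppm, C2, C3 and C5 at 72–76 ppm, and C6 around 62 ppm.

Finally, verify enrichment on separate material by sugar analysis, immunolabelling or solution-state HSQC. Tabulate positions only, because the reference contains some galactan and differs in other polymers.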